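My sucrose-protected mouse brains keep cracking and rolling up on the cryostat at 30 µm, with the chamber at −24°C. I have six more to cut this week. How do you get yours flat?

Your block is probably too cold for 30 µm sections. Try these in order:

1. Warm the chamber and specimen head to about −18°C and equilibrate for 30 minutes. Go slightly warmer if cracks persist, or colder if sections compress.
2. Fit a fresh blade, set a clean anti-roll plate barely beyond its edge, and cut slowly, guiding with a chilled brush.
3. For brains not yet frozen, let them sink in 30% sucrose, blot, embed in OCT and freeze in isopentane on dry ice. Liquid nitrogen can split them.

If they still curl, collect them free-floating in PBS, where they usually unfurl, and mount with a brush. Settle the temperature on a region you don't need before cutting the other brains.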